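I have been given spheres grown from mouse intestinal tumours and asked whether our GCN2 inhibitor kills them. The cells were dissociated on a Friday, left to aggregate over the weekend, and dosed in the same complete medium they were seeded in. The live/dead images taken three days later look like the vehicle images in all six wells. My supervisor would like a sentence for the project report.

Writing "resistant" now could credit the tumour with protection supplied by the medium. Our seeding recipe contains the ROCK inhibitor Y-27632, which can abolish the core death caused by GCN2 inhibition, and all six wells share it. For now I will write "no killing detected with Y-27632 present; sensitivity undetermined."

I need to grow compact spheres again, wash them, and give vehicle or drug, each with and without Y-27632. Withdrawal alone must leave them healthy and similarly sized. At 72 hours I will score core and rim death against the matching vehicle. Killing only after withdrawal would indicate masking.

The medium can stay rich, because compact cores run short of nutrients anyway. The response appears to need functional p53, so I will check Trp53 and include a responsive wild-type control.

If nothing dies, I will test whether the drug blocks starvation-induced ATF4. Lowering glutamine would only be exploratory, since labs see both killing and protection. The masking evidence is thin and comes from human colon cultures, and findings elsewhere are mixed, so my four arms must decide for mouse cells.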